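A c-Jun band on a blot of isolated mitochondria looks like nuclear contamination. Yet in some human cells this transcription factor also resides in mitochondria, so clean preparations get rejected. Histone H3 is a better judge.

Similarly, a gene vector with the "neuron-specific" synapsin promoter can label most inner hair cells in newborn gerbil ears, possibly because the local dose is high. Both labels reach further than their reputations suggest.

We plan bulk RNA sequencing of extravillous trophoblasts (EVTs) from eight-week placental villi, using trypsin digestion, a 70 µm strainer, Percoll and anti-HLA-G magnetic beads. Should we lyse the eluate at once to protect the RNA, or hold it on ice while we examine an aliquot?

Again one label defines the sample, so whatever else it picks out is credited to the target.

| Label | Intended | Also found |
|---|---|---|
| c-Jun | Nuclei | Mitochondria |
| Synapsin promoter | Neurons | Hair cells |
| HLA-G | EVTs | Syncytiotrophoblast fragments |

These multinucleated pieces of the villous surface stain weakly for HLA-G, although physical trapping may also retain them. They persist through straining, Percoll and selection, and would inflate the hormone transcripts attributed to EVTs.

Take the second course. Stain the aliquot with Hoechst and count several hundred objects, distinguishing small mononucleated cells from bodies of 25–80 µm with 5–15 nuclei. Spread the suspension thinly in a dish, remove the large bodies with a micropipette, and recount before washing and lysing.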